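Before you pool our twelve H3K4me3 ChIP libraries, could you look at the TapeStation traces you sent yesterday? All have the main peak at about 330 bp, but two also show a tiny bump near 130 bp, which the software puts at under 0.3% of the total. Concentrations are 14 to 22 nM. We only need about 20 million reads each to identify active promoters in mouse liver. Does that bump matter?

No, at under 0.3% that bump doesn't matter, and all twelve can be pooled without another cleanup. I can't see the traces here, but a peak near 130 bp is typical of adapter dimer, and 330 bp is a normal size for these libraries.

Dimers cluster more efficiently than full-length fragments, so they may take a somewhat larger share of the reads. Even if the 0.3% is by mass, it is under about 0.8% by molarity, and losing a few percent of reads in two samples won't affect H3K4me3 promoter calls. Another bead cleanup would cost material for little benefit.

I'd proceed as follows:

1. Confirm that the twelve indexes are distinct and compatible.
2. Dilute each library to the same concentration, such as 4 or 10 nM depending on the sequencer's requirements, and combine equal volumes. Your 14 to 22 nM is plenty.
3. Quantify the final pool, ideally by qPCR, and aim for about 300 million reads, or pairs if paired-end, so that each library clears 20 million despite some imbalance.

Routine adapter trimming and minimum-length filtering will remove the dimer reads.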